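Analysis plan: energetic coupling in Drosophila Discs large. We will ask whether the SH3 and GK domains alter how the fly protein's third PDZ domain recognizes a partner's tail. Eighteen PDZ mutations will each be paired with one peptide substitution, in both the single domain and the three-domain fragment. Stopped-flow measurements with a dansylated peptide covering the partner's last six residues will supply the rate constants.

Every cycle will also be measured with a dansylated fifteen-residue peptide extended along the partner's own sequence, doubling the measurements. In PSD-95, isolated and multidomain PDZ3 give couplings of largely opposite sign with a short dansylated CRIPT peptide, but weaker, more similar maps with a longer one. The fly protein needs checking for the same behavior, which the hexapeptide alone cannot reveal.

We will first confirm that the substitution gives measurable kinetics at both lengths. For biphasic traces, Kd = koff/kon will use constants confirmed to belong to one conformation.

Coupling will be the substitution's effect on binding free energy in the mutant minus its effect in wild type. For each length, we will subtract single-domain from three-domain couplings, propagating errors from several complete replicate cycles. If each coupling is uncertain by about 0.1 kcal/mol, differences under roughly 0.3 kcal/mol will not count.

Extension adds residues and moves the dye together, so we will assign changes to neither. Differences seen at one length will be reported as specific to that peptide. Those that persist will be attributed to SH3 and GK for the ligands tested.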